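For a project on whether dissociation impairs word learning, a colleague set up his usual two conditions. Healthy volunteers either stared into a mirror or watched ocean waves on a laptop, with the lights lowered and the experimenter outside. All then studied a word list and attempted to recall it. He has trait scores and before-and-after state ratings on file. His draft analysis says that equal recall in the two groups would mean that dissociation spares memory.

These recall scores come from two groups who may both have been dissociating. Idly watching waves alone in dim light can raise depersonalization and derealization in people of average or high trait dissociation, so equal recall would not justify his conclusion. He should first estimate the viewers' own rise in those feelings at low, average and high trait levels. For the next run, controls should read a factual article under matching conditions. Reading can deepen absorption but seems to cause little detachment, a tentative finding he should verify with the same ratings.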